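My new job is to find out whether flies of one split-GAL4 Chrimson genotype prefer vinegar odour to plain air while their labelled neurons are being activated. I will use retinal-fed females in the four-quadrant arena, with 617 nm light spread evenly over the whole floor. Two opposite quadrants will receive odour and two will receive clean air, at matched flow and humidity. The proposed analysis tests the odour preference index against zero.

I should first settle what zero means here. When flies choose between red and dark quadrants, empty split-GAL4 controls with Chrimson favour the light, while empty conventional GAL4 controls do not. In that design a line at zero may be driving avoidance, and I would score it against empty split-GAL4 run alongside it.

My floor, though, is lit evenly. A fly gains no light by crossing a boundary, so attraction to light cannot favour any quadrant. Only odour differs, and zero still means no preference. The usual procedure will do.

1. I will rear the flies together, feed them retinal in the same way, and use groups of 20 females aged 3–7 days.
2. I will let each group settle in clean air, then turn on the uniform light and deliver vinegar to one pair of opposite quadrants for a fixed period.
3. After flushing out the odour, I will repeat with the other pair under the same illumination. That cancels any fixed preference for a part of the arena.
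4. I will calculate PI = (flies in odour − flies in clean air) / total flies, averaging the last five seconds of both presentations. Each group gives one value, since flies sharing an arena are not independent replicates.
5. I will find the mean PI and its standard error, s/√n, where s is the standard deviation across groups and n is their number. The test statistic is t = mean PI / (s/√n), with n − 1 degrees of freedom.

A mean reliably above zero will show that these flies prefer vinegar during stimulation, and one reliably below will show that they avoid it. Saying that activation changed their preference would require controls, but my question is only which air they choose. I will go ahead with the two-sided test against zero and report the mean with its confidence interval.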